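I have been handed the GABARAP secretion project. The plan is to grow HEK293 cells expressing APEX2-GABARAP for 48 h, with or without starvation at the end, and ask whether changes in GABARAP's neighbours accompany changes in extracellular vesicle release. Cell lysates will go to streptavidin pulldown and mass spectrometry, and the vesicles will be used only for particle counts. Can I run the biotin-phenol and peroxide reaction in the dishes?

I will label the cells right on the dish, as usual. They supply every biotinylated protein I intend to measure, and that treatment labels them well.

What made me pause was the mention of vesicles. When the reagents go into conditioned medium over these cells, the vesicles end up with no detectable biotinylation, even though the preparation carries the fusion. If I wanted GABARAP's neighbours in the vesicles, I would have to pellet them and label them by themselves. But mine are only being counted, and a particle count does not depend on biotin. Whether dilution or loss of reagents and radicals explains the poor vesicle labelling makes no difference to either of my readouts.

So the job is routine. I will take the medium sample for counting, give the cultures 500 µM biotin-phenol for 30 min and 1 mM H2O2 for 1 min, and quench, with the customary no-peroxide dish alongside. Then I will lyse the starved and fed cells in RIPA and put those lysates on streptavidin beads.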